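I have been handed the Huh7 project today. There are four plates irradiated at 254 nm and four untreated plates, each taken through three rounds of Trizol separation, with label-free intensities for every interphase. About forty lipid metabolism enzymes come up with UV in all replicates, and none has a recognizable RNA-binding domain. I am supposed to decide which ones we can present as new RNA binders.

What would a nonbinder look like here? It could look just like these. An interphase full of crosslinked complexes retains more free protein, and my untreated tubes never experienced that. Every replicate shares the bias, and further extractions won't eliminate it. I can only write "UV-enriched candidates."

I need the control inside the same tube. I'll grow heavy and light SILAC cells, irradiate the heavy ones, and combine equal amounts before extracting. Light signal then tells me how much heavy protein is merely tagging along. The bound share of what I recover is (heavy − light)/(heavy + light), so even threefold enrichment means just half is bound. That isn't occupancy in the cell, and I can't apply it to the old spreadsheet.

I'll favor enzymes that are plentiful in the purified fraction and at least half bound. I must also save material before trypsin for blots with and without RNase, staining RNA to check digestion. An enzyme earns the word "binder" when removing RNA brings more of it back to its usual position. The others stay unresolved.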